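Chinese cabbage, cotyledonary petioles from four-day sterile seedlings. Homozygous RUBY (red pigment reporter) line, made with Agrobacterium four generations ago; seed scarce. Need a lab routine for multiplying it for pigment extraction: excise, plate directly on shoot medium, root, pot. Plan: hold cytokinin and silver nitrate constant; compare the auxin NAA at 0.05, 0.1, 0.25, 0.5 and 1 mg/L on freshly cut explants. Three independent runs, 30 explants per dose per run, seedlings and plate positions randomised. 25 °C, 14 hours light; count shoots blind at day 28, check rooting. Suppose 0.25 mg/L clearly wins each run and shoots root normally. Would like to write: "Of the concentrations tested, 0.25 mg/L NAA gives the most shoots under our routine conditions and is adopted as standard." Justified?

Let's see what could make that sentence wrong. My first thought is the transformation history, since lingering Agrobacterium or the antibiotics used to clear it can affect regeneration. But you're four seed generations on, using sterile seedlings, and neither features in this routine. The line is homozygous, so the reporter won't be segregating among explants either.

What about RUBY itself? It diverts tyrosine into pigment, so this line might respond differently from ordinary Chinese cabbage. That would matter if you were borrowing a wild-type optimum to save seed, but you're testing the very line you'll multiply.

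Then there's whether the test matches the routine. A preculture or callus stage could shift the auxin requirement, but you use freshly cut explants plated directly in both. The best NAA dose may also depend on cytokinin and silver nitrate, and the true peak could lie between your doses. Still, "of the concentrations tested" and "under our routine conditions" cover both points, and 0.25 mg/L has tested doses on either side.

Could the win be luck or bias? Explants sharing a plate aren't fully independent, but a clear win in three separate runs doesn't rely on treating them that way. Randomisation deals with seedling vigour and shelf position, and blind counting deals with expectations. Might the extra shoots be useless? That would undermine adopting the dose, except that we're supposing they root normally. Pigment yield is a separate quantity, and your sentence makes no claim about it.

That leaves the seed. You need 450 explants, or about 225 seedlings at two petioles each, and extra arms would spend more without changing this claim.

So yes, run it as planned, and if the results come out as you describe, the sentence is justified as written.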